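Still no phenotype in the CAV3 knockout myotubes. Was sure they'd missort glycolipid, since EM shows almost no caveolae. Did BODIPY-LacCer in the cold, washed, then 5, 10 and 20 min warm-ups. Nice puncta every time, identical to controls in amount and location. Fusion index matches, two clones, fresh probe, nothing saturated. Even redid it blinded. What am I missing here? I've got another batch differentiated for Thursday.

You may be giving them too little lipid for too short a time. Caveolae bud slowly and LacCer can enter without them, so normal early puncta are compatible with your EM. In fibroblasts lacking caveolin-1, missorting to lysosomes can take hours of lipid excess to appear. That is not consistent across systems and may not hold for caveolin-3, so test it in your myotubes. With two clones and a blinded repeat, I would believe your early result and keep just one short warm-up as a control that should match.

On Thursday, leave 5 µM albumin-complexed BODIPY-LacCer on for 3 hours at 37 °C, wash, chase for 1 hour without probe and image live. Simply lengthening the chase after a cold pulse adds no lipid, so it may miss the defect. Load lysosomes with far-red dextran on Wednesday night and chase it for at least three hours before labeling, or add 20 nM LysoTracker Deep Red near the end of the probe chase. Measure the fraction of probe in lysosomes and the total retained per myotube, both of which should rise if the knockouts missort. That is easier than scoring the Golgi, which in myotubes is scattered and can itself look like puncta.

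The second possibility is that some puncta are still connected to the surface, since developing T-tubules and membrane pockets can pass for endosomes. If your wash was only buffer, back-exchange after the chase with 5% fatty acid-free BSA, about six 10-minute washes at 10 °C. Include a dish that was never warmed, which should go almost dark. Any puncta left there are background you need to account for.

If you have spare dishes, vary concentration and loading time separately, as myotubes may need a different exposure. You could also give both genotypes an overnight load of roughly 20 µM unlabeled GM1 or LacCer before labeling. Residual caveolin-1 is a weaker explanation given your EM, though it is worth making sure you score only multinucleated cells, as unfused myoblasts still express it.

If the knockouts still match controls after sustained loading, check that the assay can detect missorting, using overnight U18666A as a positive control. If that shifts the probe and the knockout doesn't, you have a credible negative: these myotubes sort this analog without caveolin-3 at the loads you tested.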